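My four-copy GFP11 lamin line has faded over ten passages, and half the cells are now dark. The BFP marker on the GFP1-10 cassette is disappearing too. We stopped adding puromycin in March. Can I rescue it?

Probably, yes. Losing BFP along with green suggests that the GFP1-10 cassette is being silenced, or that cells without it are taking over now that selection is off. The tagged lamin is most likely intact.

If you have a vial from before March, thawing it into puromycin is the quickest fix. Otherwise, freeze some of today's culture and restart selection at your original dose, typically 1 to 2 µg/ml, for about a week. This assumes resistance is linked to GFP1-10. If it has its own promoter, dark cells may survive.

Sorting is more reliable, and with half the cells still green you have plenty to work with. Collect cells that are both green and strongly blue, then check for a clean nuclear rim and normal nuclear shape.

To confirm the cause, transiently transfect a spare well with GFP1-10. Rims returning in dark cells within two days show that the tag is fine. If they do not return despite good transfection, PCR across the tag to check for lost repeats or overgrowth by untagged cells, and reclone from green cells.

Should the fading recur, reintroduce GFP1-10 in a vector with a UCOE, or under CAG at a safe harbor such as AAVS1 in human cells. Once the line is bright, bank ten vials, keep it under selection and rethaw whenever BFP starts to slip.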